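A wheat geneticist naturally assumes that a visibly shortened chromosome means missing DNA. Yet the standard deletion line 1AL6 retains some markers from its lost segment, possibly on another chromosome, so they get mapped to the wrong place. A stock's description can omit something that an assay will detect.

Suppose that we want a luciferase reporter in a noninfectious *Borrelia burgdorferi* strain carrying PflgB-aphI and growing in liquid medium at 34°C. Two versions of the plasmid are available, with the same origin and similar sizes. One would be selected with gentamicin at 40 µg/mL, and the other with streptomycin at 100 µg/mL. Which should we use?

Either choice treats the description "kanamycin resistant" as complete. The wheat line gives a band without the chromosome segment, and this strain can give growth without the plasmid. Under the first scheme, untransformed cells would pass as transformants, and their darkness would suggest a failed reporter.

Only testing reveals which drugs are affected. PflgB-aphI can shift the inhibitory concentration of gentamicin from 20 to 80 µg/mL, perhaps through weak activity of its enzyme on that drug, but gives no major protection against streptomycin. Of these schemes, take the second, keeping kanamycin at 200 µg/mL. If you need the gentamicin version, use at least 80 µg/mL, and verify beforehand that this dose stops the marked parent.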